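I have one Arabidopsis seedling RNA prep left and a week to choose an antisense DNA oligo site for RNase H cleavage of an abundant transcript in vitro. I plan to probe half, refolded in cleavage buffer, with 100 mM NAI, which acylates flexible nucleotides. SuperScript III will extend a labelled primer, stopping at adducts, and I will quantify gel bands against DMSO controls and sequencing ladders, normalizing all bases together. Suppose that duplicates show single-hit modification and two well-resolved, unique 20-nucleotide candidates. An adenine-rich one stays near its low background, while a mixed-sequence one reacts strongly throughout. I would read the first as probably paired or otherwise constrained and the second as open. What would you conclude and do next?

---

My reading depends on band intensity reporting flexibility comparably in two stretches of different composition. Since I am normalizing all bases together, could chemistry alone produce the contrast? NAI attacks the ribose, so it can report on all four nucleotides, but not equally. As I know the reagent, unpaired adenines tend to react well and cytosines poorly. That bias would make an open adenine-rich stretch look bright, so correcting for it should strengthen the contrast that I see.

The quiet stretch might instead be unpaired but tightly stacked, as adenine runs can be. That already falls under "otherwise constrained", and it would give me no positive reason to choose the site. Could it look quiet because the polymerase rarely reaches it? Single-hit modification limits that loss, and both regions are well resolved, so this is a weak explanation.

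Perhaps the bright stretch is the misleading one. Breaks, natural modifications and stable structures can all stop reverse transcriptase, but they should also appear in the DMSO lanes. Unfolding caused by accumulated adducts is unlikely under single-hit conditions. Reproducible, reagent-dependent signal across twenty nucleotides is most simply explained by a flexible region.

That leaves the gap between flexibility and oligo binding. A loop can be reactive yet awkward for a duplex to form in, and some molecules may adopt another fold. Those are real but modest risks, and the cleavage reaction itself will test them more directly than further probing would. Differences from the fold inside a seedling do not matter, because I am cutting in vitro and have probed in the cleavage buffer. Both sites are unique, so specificity does not obviously favour the quiet one, while its adenine-rich RNA would also form a relatively weak hybrid with DNA.

I am therefore fairly confident that the adenine-rich candidate is constrained and that the mixed-sequence candidate is open and the better target. I will order the antisense oligo against the mixed-sequence site and run the RNase H cleavage on the remaining RNA, refolded in the same way.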